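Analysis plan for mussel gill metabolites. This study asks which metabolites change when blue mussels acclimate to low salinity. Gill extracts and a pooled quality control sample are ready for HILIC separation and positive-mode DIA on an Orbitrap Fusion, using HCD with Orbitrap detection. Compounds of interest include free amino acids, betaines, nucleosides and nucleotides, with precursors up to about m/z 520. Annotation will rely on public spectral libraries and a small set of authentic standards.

Fragment scans conventionally begin at m/z 50 to retain small diagnostic ions, but on the Fusion this sacrifices large ones. Detection falls off above approximately five times the first mass, so a setting that suits a Q Exactive would compromise precursors above about m/z 250, including our nucleotides.

We will therefore adopt a provisional fixed first mass of 85, giving useful coverage to around 425. A second injection starting at 50, restricted to precursors below 250, will supply amino acid fragments at m/z 70, 72 and 84.

Because the ratio rests on limited evidence and findings differ among laboratories, we will verify it before acquiring samples. Proline, adenosine and ADP will each be measured with first masses of 50, 70, 85 and 100, with collision energy and ion filling unchanged. We will compare absolute intensities of heavy fragments and residual precursor, then select the lowest start that retains the required ions.

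Collision energy will be optimized afterward. Final spectra will be compared head-to-tail with references over their shared range, with nucleotides assessed separately.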